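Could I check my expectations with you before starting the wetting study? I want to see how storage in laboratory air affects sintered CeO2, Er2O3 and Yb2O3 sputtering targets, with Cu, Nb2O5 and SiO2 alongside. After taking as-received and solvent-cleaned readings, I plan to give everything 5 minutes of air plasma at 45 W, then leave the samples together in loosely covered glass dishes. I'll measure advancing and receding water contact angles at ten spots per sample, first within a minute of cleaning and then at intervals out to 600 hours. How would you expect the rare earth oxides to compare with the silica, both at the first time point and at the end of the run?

At the first time point I'd expect them to look alike, with water spreading on all of them and advancing angles below about 10°. By 600 hours the rare earth oxides should be clearly less wettable, at very roughly 70–90° advancing against 30–60° for silica, with receding angles well below those.

The plasma strips off organics and exposes polar oxide, and airborne hydrocarbons then build up again. The basic rare earth surfaces tend to bind these, especially organic acids, more strongly than silica does. Your lab air and the roughness of the targets will set the exact numbers.

I do wonder whether the plasma could make them wettable by changing the oxide itself. But erbium and ytterbium are firmly trivalent here, ceria is already essentially fully oxidised, and all three hydroxylate in humid air anyway. Extra hydroxyls would only help water spread on a surface it already wets, and weeks of adsorption will cover them. So I'd keep the cleaning step and expect a shared start, with silica finishing lower.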